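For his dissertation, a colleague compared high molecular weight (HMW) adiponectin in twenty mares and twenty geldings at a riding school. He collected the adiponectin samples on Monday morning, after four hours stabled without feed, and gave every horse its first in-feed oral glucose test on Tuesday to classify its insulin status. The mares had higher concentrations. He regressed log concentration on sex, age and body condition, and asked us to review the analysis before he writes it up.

First establish when the adiponectin blood was drawn relative to the glucose meal. Here it was collected the day before, with feed withheld equally from all horses, so these are comparable resting values.

The concern would arise with plasma taken two hours into the test. By then HMW adiponectin is often a fifth to a half higher, and mares tend to gain more than geldings, which could create an apparent sex difference. Tuesday's dextrose cannot have influenced Monday's blood, so his analysis can go ahead without new samples or a feeding adjustment.

He should plot concentrations by sex, retain the planned regression, and check its residuals for unequal spread and influential horses. With natural logarithms and geldings as the reference, exponentiating the sex coefficient and its confidence limits gives the adjusted mare-to-gelding ratio of geometric means. He should report that ratio along with the four-hour feed withdrawal. If the interval lies above one, he can conclude that mares at this school had higher resting HMW adiponectin.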